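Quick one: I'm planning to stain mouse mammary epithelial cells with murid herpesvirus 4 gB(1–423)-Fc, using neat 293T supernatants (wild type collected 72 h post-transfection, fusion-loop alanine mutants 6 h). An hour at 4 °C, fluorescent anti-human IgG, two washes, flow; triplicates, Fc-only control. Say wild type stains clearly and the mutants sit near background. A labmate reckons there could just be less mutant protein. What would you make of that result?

Suppose the result were taken to show that the fusion loops are needed for binding, and that conclusion proved wrong despite clean controls. The Fc-only sample measures background from the tag and secondary antibody, wild-type staining shows that detection works, and triplicates show repeatability. None reveals how much mutant protein reached the cells. With neat supernatants, that is set at the harvest, which was 72 hours for wild type and only 6 hours for the mutants.

A modest concentration difference would usually weaken a clear signal without erasing it, so the labmate's explanation needs a large deficit, roughly tenfold or more. Here such a deficit is expected. Six hours after transfection, plasmid expression is only beginning, and a large glycoprotein fusion must still fold, assemble and pass through the secretory pathway. Wild type has had days to accumulate. As a rough estimate, the mutant supernatants could contain a hundredfold less protein, or nothing detectable. Even a mutant with normal binding would then sit near background.

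The alanine substitutions could also impair folding or secretion. That is less likely for exposed loops than for buried residues, and it cannot be assessed from so early a harvest.

The labmate is therefore very probably right that there is less protein, and the result would say nothing either way about the fusion loops. All constructs should be transfected in parallel and harvested at 72 hours, quantified by anti-human Fc ELISA, and checked for intact protein by immunoblot. Staining should then use matched concentrations, including for the Fc-only control, over a short dilution series. If the mutants still fail to stain, ideally while retaining recognition by a conformation-sensitive gB antibody, a binding defect would be justified.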